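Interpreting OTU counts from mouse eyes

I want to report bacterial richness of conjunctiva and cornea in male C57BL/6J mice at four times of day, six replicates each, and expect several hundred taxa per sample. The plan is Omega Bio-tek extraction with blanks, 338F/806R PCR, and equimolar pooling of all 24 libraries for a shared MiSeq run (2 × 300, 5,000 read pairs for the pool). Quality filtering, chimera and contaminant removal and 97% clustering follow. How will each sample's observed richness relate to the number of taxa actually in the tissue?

Following your material through the steps, the extraction reagents can add bacterial DNA as well as recover it, which matters in tissue this sparsely colonised. Your blanks and contaminant removal address that reasonably well, although every contaminant still uses up reads.

The extraction also delivers abundant mouse DNA, and 338F/806R can amplify host sequences when bacterial template is scarce. That could consume a further share of your reads, which would be tolerable if you had plenty.

The decisive step is pooling. Dividing 5,000 read pairs among 24 libraries gives about 208 per sample, and each pair yields just one merged sequence. After filtering, you might keep roughly 100–180, and fewer if host products or contaminants are common. You cannot observe more OTUs than you have sequences, so several hundred is out of reach. Even with 300 perfectly even taxa, 150 reads would reveal only about 120. In a realistic community, dominant taxa take many of the reads, and you would probably see a few dozen. Equimolar pooling makes this ceiling similar across samples, so quite different communities could appear equally rich.

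If the tissues hold several hundred taxa, observed richness will be a severe underestimate, governed mainly by retained read count and evenness. Neither a difference nor a lack of one between times would tell you about true richness, and rarefaction or Chao1 cannot recover the missing information. Check whether 5,000 really is the allocation for the whole pool, since a MiSeq run yields millions. If so, request roughly 30,000–50,000 pairs per sample, or about 0.7–1.2 million in total, and sequence the blanks too. Then confirm that rarefaction curves flatten after host and contaminant removal, and report detected OTU richness at matched depth or coverage.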